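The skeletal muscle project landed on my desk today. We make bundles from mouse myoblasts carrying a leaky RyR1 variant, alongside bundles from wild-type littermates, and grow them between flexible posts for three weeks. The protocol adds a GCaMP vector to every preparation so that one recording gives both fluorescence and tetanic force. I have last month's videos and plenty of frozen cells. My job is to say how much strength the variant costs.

This variant disturbs Ca²⁺ handling, and every bundle has grown up with an added Ca²⁺-binding protein. That could protect the leaky cells while weakening normal ones, closing the gap from both sides. The evidence I know concerns phospholamban-mutant heart tissue, so I have to test whether anything similar happens here.

Above all, I need bundles without the sensor. I will divide each genotype among no virus, empty vector and GCaMP, with eight bundles per arm and equal viral doses, across independent preparations. Age, stimulation and bath Ca²⁺ stay fixed.

With R as mean variant force over mean wild-type force, my answer is 1 − R in the no-virus arm. Empty vector against no virus tells me what transduction does. R(GCaMP) / R(empty vector) tells me what the sensor adds, with values above one meaning hidden weakness. I will get its interval from the genotype-by-vector term on log force, allowing for preparation, and plot raw forces to see which genotype moved.

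Last month's videos can only establish the deficit in sensor-expressing muscle.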